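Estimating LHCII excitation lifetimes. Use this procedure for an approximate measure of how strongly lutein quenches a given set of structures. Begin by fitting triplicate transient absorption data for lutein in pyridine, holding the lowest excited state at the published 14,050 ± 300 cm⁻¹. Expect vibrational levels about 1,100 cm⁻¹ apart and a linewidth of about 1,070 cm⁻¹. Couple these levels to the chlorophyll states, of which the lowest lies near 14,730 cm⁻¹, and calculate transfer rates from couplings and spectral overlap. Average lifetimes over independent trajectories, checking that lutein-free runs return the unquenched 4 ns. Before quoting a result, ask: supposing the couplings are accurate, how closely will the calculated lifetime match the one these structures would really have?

With accurate couplings, the transfer rates depend mainly on spectral overlap, so the input to consider is the fixed lutein energy. If the levels were narrow, an error of 300 cm⁻¹ could move one into or out of resonance with chlorophyll and change the predicted quenching greatly. Whether that happens depends on how the error compares with the width and spacing of the levels.

At the nominal energy, the lutein origin lies 680 cm⁻¹ below the lowest chlorophyll state, and the next vibrational level, near 15,150 cm⁻¹, lies 420 cm⁻¹ above it. Lowering lutein by 300 cm⁻¹ brings that upper level to within 120 cm⁻¹ of chlorophyll. Raising it by 300 cm⁻¹ brings the origin to within 380 cm⁻¹. As one level moves away, the other approaches.

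The linewidth of 1,070 cm⁻¹ is also almost equal to the spacing, so the levels merge into a nearly continuous band, and the uncertainty is less than a third of that width. Chlorophyll's own linewidth and spread of energies smooth the overlap further. There is no gap for the donor to fall into and no sharp resonance for it to hit. The levels have unequal intensities, so the overlap will change somewhat, roughly by tens of percent. A further shift of a few hundred wavenumbers between pyridine and the protein would be cushioned in the same way.

The total decay rate is the quenching rate plus the intrinsic 0.25 per nanosecond, so the fractional change in lifetime is no larger than that in the transfer rate. A predicted 300 ps might become roughly 230 or 400 ps, but it could not approach 4 ns.

The calculated lifetime should therefore be a good approximation for these structures, probably within a few tens of percent. Quote it as an estimate, with the spread across trajectories.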